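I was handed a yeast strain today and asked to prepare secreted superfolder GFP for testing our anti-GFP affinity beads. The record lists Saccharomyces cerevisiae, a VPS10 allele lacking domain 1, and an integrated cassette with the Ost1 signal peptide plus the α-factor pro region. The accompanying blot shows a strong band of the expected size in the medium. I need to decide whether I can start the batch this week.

That band reflects GFP that entered the secretory pathway and escaped the vacuole. Cotranslational Ost1 secures entry, making the pro region's rescue of posttranslational import unnecessary. With intact Vps10, I would drop the pro region, because the hybrid loses more to the vacuole in this species, though it works well in Pichia. But removing domain 1 already disables that diversion, so I will grow the strain as supplied. Findings vary among labs, so I will blot my batch's medium and cells. For another protein, I would compare yield and processing across Ost1, hybrid and complete α-factor leaders.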